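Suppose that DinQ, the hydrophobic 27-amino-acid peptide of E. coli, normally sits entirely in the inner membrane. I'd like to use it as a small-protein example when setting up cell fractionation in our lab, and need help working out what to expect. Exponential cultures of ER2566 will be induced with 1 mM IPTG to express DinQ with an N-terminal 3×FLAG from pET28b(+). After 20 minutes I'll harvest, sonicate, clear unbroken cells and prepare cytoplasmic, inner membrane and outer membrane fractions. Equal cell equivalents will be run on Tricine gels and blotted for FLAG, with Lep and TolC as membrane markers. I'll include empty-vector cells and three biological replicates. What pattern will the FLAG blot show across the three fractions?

DinQ is essentially a single hydrophobic helix, so it should stay with its membrane through sonication and pellet with the vesicles. The 3×FLAG tag nearly doubles its length, and you might wonder whether the fusion still behaves like the native peptide. The tag could alter its activity, but your blot depends only on where it sits. For that to change, the tag would have to prevent insertion or redirect the peptide. A short, soluble tag leaves the hydrophobic anchor intact and supplies no outer membrane targeting signal, so neither is likely. The brief induction also limits accumulation and aggregation.

Lep should mark the inner membrane fraction and TolC the outer, with any Lep in other lanes showing how much carryover to allow for. Empty-vector cells should lack the small FLAG band.

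In all three replicates, expect a FLAG band of roughly 6 kDa, perhaps running a little high, concentrated in the inner membrane fraction alongside Lep, with little or none in the cytoplasmic and outer membrane fractions.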